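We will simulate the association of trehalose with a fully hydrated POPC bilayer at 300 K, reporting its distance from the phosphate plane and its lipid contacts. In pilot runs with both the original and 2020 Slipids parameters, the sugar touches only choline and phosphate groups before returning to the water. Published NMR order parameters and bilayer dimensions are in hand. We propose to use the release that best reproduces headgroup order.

Depth and contact data arise from recording a solute's position against nearby lipid atoms in every frame, so they depend on how well those particular atoms are modeled. This causes trouble for solutes near the esters, because the 2020 update distorts the upper sn-1 chain and places both esters at one depth despite a normal area per lipid. Here the sugar meets only choline and phosphate under either version, and its reference plane is the phosphates. Selection by headgroup order is therefore appropriate, and we will proceed with the update.

Runs will use Verlet lists, particle-mesh Ewald, dispersion corrections and 1.4 nm cutoffs. On a sugar-free bilayer, we will make the routine comparisons with experimental area, thickness and headgroup order. Order will be calculated as S = ⟨3cos²θ − 1⟩/2, with θ denoting the angle of each C–H bond to the membrane normal.

We will then report the trehalose density profile relative to the phosphate plane, together with choline and phosphate contact frequencies and their block-averaged uncertainties. The methods will name the release and note that its weaker sn-1 description lies outside the region analyzed.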